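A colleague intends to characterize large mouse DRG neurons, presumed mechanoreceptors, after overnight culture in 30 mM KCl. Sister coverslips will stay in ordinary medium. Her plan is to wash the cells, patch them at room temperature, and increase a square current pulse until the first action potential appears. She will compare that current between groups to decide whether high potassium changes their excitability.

A negative result from this plan would be hard to interpret. In small mouse DRG neurons, a day of KCl raises ramp rheobase and reduces firing to strong steps, while the first-spike step current generally shows no clear difference. Whether ramps have the same advantage in large neurons has not been established, so she should check before relying on pulses alone.

Using treated and control cells from the same dissections, she should deliver both 1 s ramps and 1 s steps from −60 mV and count spikes at one to four times step rheobase. The small-cell settings, 10 pA increments up to 1 nA, may need scaling up, with one ceiling for both groups.

Cells that spike to steps but fail on ramps belong in the results. She should give their proportion and compare ramp rheobase twice, first with failures set to the ceiling and then among responders. Large controls may also fail often, which would limit what ramps reveal.

My recommendation is to begin with this pilot. If step rheobase distinguishes the groups, she can use steps for detection. Otherwise, she should retain both ramps and strong steps.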